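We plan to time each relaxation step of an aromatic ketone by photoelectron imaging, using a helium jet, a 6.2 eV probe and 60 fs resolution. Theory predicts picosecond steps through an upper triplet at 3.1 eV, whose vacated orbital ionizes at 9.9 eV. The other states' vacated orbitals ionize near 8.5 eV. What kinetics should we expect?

Most people would worry about time resolution, but 60 fs is ample for picosecond steps. I would look instead at your use of one probe for differently built states. A detector responds to a particular feature, and any form lacking it is scored as absent. Microscopists seeking whole scabies mites and eggs can likewise pass a slide of broken pieces as negative.

Ionization tends to remove the excited electron and leave the hole where it was. Your upper triplet therefore needs 9.9 − 3.1 = 6.8 eV, which you don't have. Expect it probably to drop out of the fit, making the cascade look too fast.

A missing step could thus be slow and invisible, so don't call it too brief to accumulate. Repeat that subtraction for every state at its own geometry, especially triplets with no low-lying singlet counterpart. Wherever the probe falls short or barely suffices, use extreme ultraviolet and examine high binding energies, or run transient absorption at the same pump wavelength and look for a decay matching a rise.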